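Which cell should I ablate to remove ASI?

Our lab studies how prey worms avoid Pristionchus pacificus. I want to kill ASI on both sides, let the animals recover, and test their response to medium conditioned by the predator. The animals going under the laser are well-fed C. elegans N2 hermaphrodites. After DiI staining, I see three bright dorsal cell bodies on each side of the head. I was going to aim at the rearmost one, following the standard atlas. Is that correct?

That row appears because certain amphid neurons take up DiI through their exposed endings, and the dye spreads along their membranes to the cell bodies. Naming them by order works whenever your animals fill the same neurons as those in the atlas.

It can fail across species, because uptake can change between homologs while the picture stays similar. In *P. pacificus*, the putative ADF fills and ASI does not, so the dorsal three are most likely ADF, ASK and ADL. Aiming at the rear cell there would kill ADL, and you would need an independent feature, such as axon route, to anchor the names.

Your stained animals are *C. elegans* N2, the strain the atlas describes. The predator only supplies the medium, so go ahead as planned. Find the dorsal row, read it from nose to tail as ASK, ADL and ASI, and ablate the third cell on each side. Confirm the loss after recovery, and compare behavior with controls that were stained and mounted but spared the laser.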